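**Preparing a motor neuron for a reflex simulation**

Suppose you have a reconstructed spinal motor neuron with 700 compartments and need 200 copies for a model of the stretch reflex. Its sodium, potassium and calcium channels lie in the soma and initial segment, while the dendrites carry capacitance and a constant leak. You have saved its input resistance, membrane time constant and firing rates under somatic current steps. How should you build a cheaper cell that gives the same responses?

Use an ordinary branch collapse that conserves axial resistance. Leave the soma and initial segment unchanged, and merge the dendrites into a few successive cylinders. For branches of radius rᵢ and length lᵢ, each cylinder has radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. Multiply dendritic capacitance and leak density by the original dendritic area divided by the reduced area.

This procedure shortens the tree, which matters when firing depends on separate spike generators in the soma and dendrites. Bringing them together can remove tonic firing from a Purkinje model or bursting from a neocortical pyramidal model. Such cells may need a long, thin, active compartment to restore the separation. Here the dendrites have only capacitance and leak, so they contain no spike generator to keep at a distance, and there is no reason to add that compartment.

Finish by comparing input resistance, time constant and firing rates with the saved responses. Since the reflex circuit will drive the cell through synapses, also compare the size and timing of synaptic potentials before making the copies.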